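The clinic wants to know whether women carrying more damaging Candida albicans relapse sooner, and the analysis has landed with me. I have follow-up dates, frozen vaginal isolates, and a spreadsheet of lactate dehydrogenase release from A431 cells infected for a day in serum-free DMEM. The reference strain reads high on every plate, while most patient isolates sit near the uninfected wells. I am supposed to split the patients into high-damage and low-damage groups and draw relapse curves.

I need to remeasure damage in serum-free, phenol red-free RPMI-1640 before grouping anyone. Most vaginal isolates barely form damaging hyphae in DMEM, although the unusually filamentous reference does, so these groups could merely divide noise.

I'll use one yeast per 100 cells for 24 hours and calculate 100 × (isolate − uninfected)/(reference − uninfected) within each plate. Evidence for the switch is limited, so I'll first confirm hyphae, healthy uninfected cells, and repeatable signals above background with several isolates. The relapse curves can wait for the new scores.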